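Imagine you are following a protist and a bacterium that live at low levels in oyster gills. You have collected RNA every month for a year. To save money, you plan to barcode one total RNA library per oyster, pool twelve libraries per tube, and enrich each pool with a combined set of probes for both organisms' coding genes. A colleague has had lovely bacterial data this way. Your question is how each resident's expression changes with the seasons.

Make two libraries per oyster and run two sets of pools, poly(A)-selected for the protist and total RNA for the bacterium. Share a library only if RNA is short, and skip selection if the transcripts you want have no tails.

Why pay for the extra preparation? Because leaving rRNA off the panel does not guarantee that it leaves the tube. Your colleague may get ninety coding reads per hundred bacterial reads, while you get twenty or thirty per hundred protist reads, along with a heap of multimapping rRNA. The months with the fewest protists are hit hardest, so lost genes can masquerade as seasonality. Select first and you can hope for about fifty.

Now, labs disagree on this, and the evidence is slim. So pilot your most lightly colonized oyster. Map to all three organisms together and keep the multimappers, or you will overlook the ribosomal repeats. Multiply the protist's share of reads by its coding share, divide your count goal by that product, and add room for duplicates. That is your depth per oyster.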